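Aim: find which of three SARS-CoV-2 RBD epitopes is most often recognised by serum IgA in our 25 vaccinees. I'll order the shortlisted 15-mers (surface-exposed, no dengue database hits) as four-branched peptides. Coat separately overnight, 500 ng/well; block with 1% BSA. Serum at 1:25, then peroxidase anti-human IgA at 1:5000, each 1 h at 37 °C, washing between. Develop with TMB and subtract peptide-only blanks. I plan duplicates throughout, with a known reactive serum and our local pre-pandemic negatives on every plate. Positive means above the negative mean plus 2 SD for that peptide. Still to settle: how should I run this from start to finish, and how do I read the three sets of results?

The negatives are local, which matters if past dengue infection has left antibodies that bind these peptides. To inflate the counts, such IgA would have to recognise 15-mers with no dengue sequence match and be commoner in vaccinees than in the negatives. That is unlikely, and shared background is already built into each cutoff, so the design stands.

Coat overnight at 4 °C, wash with PBS-Tween and block for 1 h. Run serum and conjugate as planned, washing three to five times after each. Develop for a fixed time, roughly 15 minutes, stop with acid and read at 450 nm. Subtract blanks, average duplicates and repeat discordant pairs. Accept a plate only if the reactive serum is clearly positive.

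Score each serum against that peptide's cutoff on the same plate, and report positives out of 25 with confidence intervals. Rank by these counts, since raw absorbance also reflects coating efficiency, and compare pairs by exact McNemar tests. The peptide with the most positives is the most often recognised, with a lead of one or two sera treated as a tie.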